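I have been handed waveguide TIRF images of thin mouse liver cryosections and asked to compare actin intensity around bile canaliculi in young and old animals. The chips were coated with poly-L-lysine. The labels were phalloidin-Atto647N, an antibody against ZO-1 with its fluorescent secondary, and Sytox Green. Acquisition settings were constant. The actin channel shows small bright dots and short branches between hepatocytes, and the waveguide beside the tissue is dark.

Waveguide excitation is strongest at the chip surface and reaches only about 150 nm, so any label deposited there can pass for a bright structure. That becomes a concern when phalloidin shares a section with CellMask, because the pair can leave dense spots. In that case I would want the stains on separate chips before quantifying.

These sections received no membrane dye. Phalloidin combines cleanly with antibodies and nuclear stains, and Atto647N alone gives me no reason to distrust the dots. Dots and branches between hepatocytes are also what I expect from canaliculi cut across or lengthwise.

I will analyze the images as they are. With the age labels hidden, I will outline canaliculi using ZO-1 as a guide, check for saturation, subtract local background and measure mean phalloidin intensity within each outline. The bright dots in those outlines stay in the measurement. I will then average by mouse and compare the age groups, treating each animal as one replicate.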